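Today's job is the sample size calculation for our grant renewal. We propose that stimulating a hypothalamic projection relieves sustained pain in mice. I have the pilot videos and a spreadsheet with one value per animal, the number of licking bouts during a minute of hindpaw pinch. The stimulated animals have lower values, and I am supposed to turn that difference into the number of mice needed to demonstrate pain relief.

The spreadsheet has no column for shaking and nothing after clip removal. Stronger pain can replace licking with paw shaking, so I could be powering a study of relief on an effect that runs the other way. I will first time shaking during the pinch and licking for five minutes afterward, requesting new recordings if ours stop early. If stimulated mice shake more and keep licking after controls stop, our hypothesis needs reversing. Displacement is not firmly established, so I will check each mouse's timeline, then size the study for all three outcomes.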